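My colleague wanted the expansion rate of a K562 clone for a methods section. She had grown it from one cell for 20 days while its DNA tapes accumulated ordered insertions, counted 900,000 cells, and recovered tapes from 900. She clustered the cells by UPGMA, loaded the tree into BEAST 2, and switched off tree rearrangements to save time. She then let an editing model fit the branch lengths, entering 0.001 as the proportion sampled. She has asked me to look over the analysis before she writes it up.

I would ask for a rerun, chiefly because the branches were re-dated on a locked topology. This looks like a refinement, yet it can return more than twice the real growth rate and do worse than simply stretching the clustering tree.

The suspected cause is that clustering puts some cells among the wrong relatives. Their common ancestors can then have only the few initial insertions that the whole group shares. With rearrangements disabled, the model accommodates this by packing divisions into the first days, which mimics fast expansion. A longer chain would not repair it.

My requested changes are these.

1. Turn rearrangements back on and infer topology and times together with SciPhy. Use tape-specific editing rates, unequal insertion probabilities and a fixed 20-day origin. Expect a couple of weeks of computing, or less for a random subsample with a wider interval.
2. Should that be impractical, confirm that the UPGMA distances account for insertion order, scale each branch by 20 over the root height, and hold those times constant in a birth-death-sampling fit. State that the interval excludes tree uncertainty and that splits may be dated early. Look for early tape saturation or drifting editing rates, either of which can undermine the scaling.
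3. Estimate the sampling proportion and keep 0.001 only as a comparison run. Capture and filtering need not be uniform, so the effective value may differ severalfold, and forcing the counted one can bias growth.
4. Quote net growth r with its interval, since birth, death and sampling are not individually identifiable.
5. Set exp(20r) beside the 900,000 counted cells, and ln(2)/r beside the roughly day-long doubling of K562. Any model with changing growth must also pass both tests.

Experience with these errors is narrow, and their size and direction could differ here. Re-dating might be defensible with an independently known topology, but hers came from the same tapes.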